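If you studied lymph vessels, you would assume that a healthy one slows its contractions when you drive fluid through it. Short rat segments usually do. Apply the same modest pressure gradient to long ones and most carry on regardless, probably because their resistance leaves too little shear on the wall. So a push that suffices for one subject may tell you little about what another can do.

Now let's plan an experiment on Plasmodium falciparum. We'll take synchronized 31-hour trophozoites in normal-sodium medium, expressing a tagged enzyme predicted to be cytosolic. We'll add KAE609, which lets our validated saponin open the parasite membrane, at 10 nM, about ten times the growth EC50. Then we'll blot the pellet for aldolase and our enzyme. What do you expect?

Ask where that number came from. It was scaled to one effect and is being used to test another, and an effect whose threshold lies higher will look absent. Think of the dose as our pressure gradient and aldolase as the short segment. Our enzyme may be the long one. Aldolase could vanish while the enzyme stays, and you would reject a correct prediction.

I am claiming no common mechanism, because we don't know why these proteins leak differently. We do know that a cytosolic enzyme can partly withstand even 100 nM, yet leave at 1 µM, where organellar signals survive. So treat for two hours at zero, 100 nM and 1 µM, and read the location from the last. And if aldolase stays too, check your stage and saponin before reaching for more drug.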